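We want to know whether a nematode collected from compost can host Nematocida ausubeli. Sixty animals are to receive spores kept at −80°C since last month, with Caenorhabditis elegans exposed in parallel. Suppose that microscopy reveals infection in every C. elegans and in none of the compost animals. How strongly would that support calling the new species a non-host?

Assume, as a model, that infection probability is 1 − exp(−sd), where s is susceptibility and d is effective dose. Suppose storage lowers d, which is likely but unproven. Cutting sd tenfold from 100 leaves infection essentially complete; cutting it tenfold from 0.05 makes zero among sixty the likeliest outcome.

Thus a saturated control cannot validate your zero. Indeed, month-old frozen spores can miss Oscheius tipulae while infecting essentially all C. elegans.

Withhold the verdict, and repeat with fresh spores, requiring infection in barely susceptible O. tipulae before accepting a negative.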